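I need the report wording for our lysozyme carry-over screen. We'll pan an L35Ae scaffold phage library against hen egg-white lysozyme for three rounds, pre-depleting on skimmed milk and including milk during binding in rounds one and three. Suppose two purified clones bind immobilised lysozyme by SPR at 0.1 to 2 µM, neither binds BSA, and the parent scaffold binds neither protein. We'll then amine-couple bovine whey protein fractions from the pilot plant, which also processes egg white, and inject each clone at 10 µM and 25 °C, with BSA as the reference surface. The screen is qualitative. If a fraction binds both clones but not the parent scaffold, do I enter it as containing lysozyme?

The proposed controls establish that binding depends on the selected residues and is not general protein stickiness. The parent scaffold accounts for framework interactions, while the BSA surface removes most bulk refractive index signal. Amine coupling could mask an epitope, but both clones already recognise immobilised lysozyme, and masking would cause false negatives rather than false positives.

The remaining issue is whether whey contains something else that the selected surfaces recognise. BSA is unrelated to lysozyme and cannot test this. However, α-lactalbumin, a major whey protein, shares the lysozyme fold and roughly 35 to 40% of its sequence. Two clones from one selection may recognise the same conserved patch, so their agreement is not independent identification.

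Milk contains α-lactalbumin, so depletion and competition should have disadvantaged such clones. That pressure was incomplete, however. Competitor was absent during round two, and phage can be retained on a dense target surface despite a soluble competitor. Coupling at acidic pH may also present α-lactalbumin differently from its calcium-bound form in milk. The selection therefore does not establish specificity.

Concentration makes this matter. At 10 µM, the clones are five to one hundred times above their lysozyme dissociation constants, and even a 100 µM cross-reaction would give about 9% occupancy. Weak binding to abundant α-lactalbumin could exceed saturated binding to trace lysozyme. A lysozyme-free fraction could thus produce exactly the stated pattern, although shared processing makes real carry-over plausible too.

Do not enter the fraction as containing lysozyme. Report: "Binding detected with both lysozyme-selected clones; lysozyme unconfirmed, as cross-reaction with bovine α-lactalbumin has not been excluded." Cross-reaction is a substantial risk, though unproven for these clones. Confirm positive fractions by LC-MS/MS for hen lysozyme-specific peptides before recording carry-over.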